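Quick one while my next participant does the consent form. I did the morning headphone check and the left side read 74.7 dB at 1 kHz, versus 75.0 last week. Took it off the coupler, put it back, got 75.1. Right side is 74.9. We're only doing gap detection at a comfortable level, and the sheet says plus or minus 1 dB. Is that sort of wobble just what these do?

Yes, that's normal. A few tenths of a decibel is what you get from seating a headphone slightly differently on the coupler, and your reading moving from 74.7 to 75.1 after reseating shows just that. All three readings are well inside your 1 dB tolerance, and differences this small won't affect gap detection at a comfortable level.

Write down both left readings and the right one, leave the gain alone, and go ahead with your participant.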